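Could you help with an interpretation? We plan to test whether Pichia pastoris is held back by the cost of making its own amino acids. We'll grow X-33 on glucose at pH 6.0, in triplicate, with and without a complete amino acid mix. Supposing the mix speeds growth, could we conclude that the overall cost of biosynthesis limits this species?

You are letting one laboratory derivative speak for a species. Such stocks keep remnants of their history, which can surface as apparent treatment effects. E. coli K-12, for instance, looks like a blank host for attaching foreign sugars to proteins, yet its leftover surface-sugar genes can obstruct the process.

Your remnant is a defective His4 (C557G). Although sold as wild type, X-33 grows slowly without histidine, so your mix could help simply by relieving one damaged step. You would overstate the general cost.

Give both arms 40 mg/L histidine, from preculture onward, check that twice as much is no better, and then test the remaining amino acids. Since X-33 also inherits over 70 other mutations from GS115, base any claim about the species on the unmutagenized Y-11430 (CBS7435).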